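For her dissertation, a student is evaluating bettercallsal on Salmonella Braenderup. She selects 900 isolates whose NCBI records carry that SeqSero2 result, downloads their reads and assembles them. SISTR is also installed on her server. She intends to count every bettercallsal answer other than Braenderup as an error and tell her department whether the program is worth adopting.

**1. What should she do before counting errors, and why?**

She should run SeqSero2 herself, then calculate matches divided by isolates compared against both stored and local calls. Something like one stored call in twenty may fail to reproduce, usually pointing to the same alternative. That could explain most of bettercallsal's supposed errors. The cause is unknown and the evidence limited, so she needs her own rate.

**2. Suppose both local tools indicate another phase 1 flagellin type, but SISTR's cgMLST label says Braenderup. How should she decide?**

That label only identifies the nearest reference, whose flagellin may differ. After removing probable mixtures, she should build a fliC tree containing disputed isolates, undisputed isolates and references for both serovars. She should also cluster cgMLST profiles and, separately, gene content. If these support the local calls, she relabels the group.

**3. What can she finally claim?**

She can claim concordance only, because bettercallsal takes its reference names from NCBI too. Groups renamed solely by genome similarity remain unresolved, so she reports results with and without them and seeks antiserum confirmation.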